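Things labelled inactive often retain a trace of function that sheer numbers can magnify. Today I read that the antibacterial protein colicin N still drains potassium from E. coli whose supply of a receptor sugar is disrupted. Possibly a tiny surviving share of that plentiful receptor suffices.

Similarly, a high-copy plasmid designed for T7 polymerase can exceed a protein's native level in cells without that polymerase, perhaps through host transcription. Both supposed zeros give real output. Now to my own job.

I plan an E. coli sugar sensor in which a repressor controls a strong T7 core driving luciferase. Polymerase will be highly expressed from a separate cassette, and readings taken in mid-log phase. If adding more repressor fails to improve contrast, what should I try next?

My repressed promoter is the supposed zero, and polymerase supplies the numbers. The sugar-free glow could stay high while I waste weeks boosting repressor. Unlike the sugar mutant, this can't be fixed by deletion, since the sensor must switch on.

T7 leak at saturating repressor is δx, with δ set by the operator and x being polymerase level over the core's activation constant. It keeps growing after the on state saturates, so I should lower x. I'll titrate polymerase to fit a competitive-binding model with a free exponent, confirm that repressor still rises along the plateau, and add δx using δ = (floor − background)/x. Then I'll choose the lowest drive giving adequate light, refitting if I change operators.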